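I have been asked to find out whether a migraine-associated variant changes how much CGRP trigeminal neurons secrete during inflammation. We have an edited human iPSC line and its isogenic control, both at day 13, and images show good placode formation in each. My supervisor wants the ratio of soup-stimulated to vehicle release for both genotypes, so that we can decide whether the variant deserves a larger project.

CGRP in a supernatant comes from neurons that stayed peptidergic, a fate apparently maintained by the flat cells around the placodes. If I picked clean placodes, both genotypes would lose CGRP, and I might wrongly dismiss the variant.

So on day 15 I will take everything to single cells with Accutase and plate 200,000 cells/cm², flat cells included, on Matrigel in maturation medium with 2 µM forskolin. Support for this approach is still thin, so at day 55 or later I will make sure the control responds to soup before comparing genotypes.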